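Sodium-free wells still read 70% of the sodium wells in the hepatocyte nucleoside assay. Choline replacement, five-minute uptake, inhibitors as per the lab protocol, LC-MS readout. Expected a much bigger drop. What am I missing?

If your substrate is an unlabelled natural nucleoside, you are probably measuring a large endogenous pool in both sets of wells. LC-MS can't distinguish it from what you added, and ENT inhibitors may enlarge it by blocking efflux. Run no-substrate wells in both buffers, with and without the usual inhibitors. If they account for much of the signal, switch to a 13C/15N-labelled substrate, or subtract those matched blanks in the meantime. If dipyridamole raises the blanks, try 50 nM NBMPR or no inhibitor. This may not help in hepatocytes, so check whether the sodium/choline ratio improves.

If the blanks are low, or you already use a label or a drug substrate, work through these:

- Equilibrative uptake may be incompletely blocked. Check what the protocol actually uses, because 100 nM NBMPR blocks ENT1 but spares ENT2. Try 10 to 20 µM dipyridamole, bearing in mind that rodent ENTs are less sensitive and may need 100 µM NBMPR.
- Five minutes may be too long. Hepatocytes metabolise nucleosides quickly, so the parent level can reflect metabolism more than entry. Try 15, 30, 60 and 120 seconds and compare initial slopes.
- The choline buffer may still contain sodium from NaOH, bicarbonate, phosphate or HEPES sodium salt. A few millimolar can support some CNT activity. Adjust pH with KOH or Tris and prewash three times in sodium-free buffer. NMDG is a good alternative, since hepatocytes transport and metabolise choline.
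- The cells may have little CNT activity left, as it tends to decline in culture. Compare with freshly isolated or thawed cells, or use them within hours of plating.

One plate can separate most of these. Run both buffers at one minute with no inhibitor, NBMPR and dipyridamole, each with and without substrate, and stop with ice-cold washes containing dipyridamole. Add an ice-cold zero-time control for carryover, and taurocholate uptake as a check on the sodium replacement and cell quality.

If taurocholate shows strong sodium dependence and your background-corrected initial rates still differ by only 30%, that may be the real CNT contribution, since hepatocytes have substantial sodium-independent uptake.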